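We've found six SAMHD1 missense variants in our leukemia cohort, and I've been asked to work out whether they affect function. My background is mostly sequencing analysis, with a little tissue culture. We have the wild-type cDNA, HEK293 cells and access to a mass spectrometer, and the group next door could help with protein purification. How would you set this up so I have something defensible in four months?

I'd measure dNTP depletion in cells and back it up with purified enzyme activity. In month one, order sequence-verified, tagged constructs for all six variants, wild type and catalytically dead H206A/D207A, in mammalian and bacterial vectors. Confirm now that your mass spectrometry staff can quantify dNTPs, and outsource if not, because method development could consume your schedule.

In month two, pilot wild type, dead mutant and empty vector. Use SAMHD1-knockout HEK293 cells if you can obtain them, although yours will do. Aim for at least 70% transfection, and extract about two million subconfluent cells in cold 80% methanol at 24 to 48 hours. Use the lowest plasmid dose giving clear depletion, since overexpression can hide partial defects.

In month three, test the panel in three independent transfections, with parallel cell counts and western blots to flag unstable variants. Meanwhile, have your neighbors purify the proteins and measure deoxyadenosine production over time, starting around 0.5 µM enzyme, 100 µM GTP, 500 µM dATP and 5 mM magnesium chloride. If their time is limited, prioritize the controls and abnormal or ambiguous variants. Include any at allosteric sites or subunit interfaces, which keep their catalytic site and can lower dNTPs when overexpressed despite looking inactive when purified. That may not hold for every variant or cell line, so if the assays disagree, retest nearer endogenous expression and report both results.

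Keep month four for repeats and for integrating allele fraction, second hits and population frequency. Agreement between assays makes a defensible call, but report normal results as "no dNTPase defect detected," since SAMHD1's DNA repair functions remain untested.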